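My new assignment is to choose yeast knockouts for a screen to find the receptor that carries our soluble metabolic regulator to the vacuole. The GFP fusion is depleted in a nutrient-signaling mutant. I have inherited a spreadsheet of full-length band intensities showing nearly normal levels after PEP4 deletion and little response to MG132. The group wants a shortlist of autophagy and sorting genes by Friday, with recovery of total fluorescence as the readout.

The screen assumes a journey to the vacuole, and nothing in this spreadsheet demonstrates one. Losing Pep4 could disturb amino acid supply and TORC1 signaling enough to remove a destabilizing phosphorylation. That is an untested explanation, and I cannot say how often it applies. Still, I could spend months seeking a nonexistent receptor, and autophagy knockouts might score as hits simply by changing nutrient recycling.

First, and most importantly, I need to see where the protein comes back. I will image the parent, the mutant, pep4Δ and the double mutant with CMAC, scoring vacuole and cytoplasm separately. True cargo should collect in the double mutant's vacuoles.

Second, I will examine the mutant with Pep4 intact for luminal signal and a 27 kDa GFP fragment. Free GFP / (free GFP + intact fusion) should exceed the parental value and fall when PEP4 is deleted. Mup1-GFP cells given methionine will show that I can detect delivery.

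Third, I will compare migration across strains before and after treating extracts with phosphatase. Less phosphorylation in the rescued strain would point upstream.

Fourth, I will inspect single-cell distributions from separate cultures, in case a bright minority accounts for the recovery.

Fifth, I will validate MG132 on a known proteasome substrate and chase the double mutant with cycloheximide. If the fusion still decays, I will block both pathways to test for another route. I also need untreated levels, since cycloheximide stimulates TORC1.

Friday's shortlist will be conditional. If I find vacuolar accumulation and Pep4-dependent GFP release, we can screen, using loss of delivery as the readout. If the recovered protein stays cytoplasmic, I will recommend postponing the receptor search and report that depletion depends on vacuolar proteases, perhaps indirectly, at a site we have not identified.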